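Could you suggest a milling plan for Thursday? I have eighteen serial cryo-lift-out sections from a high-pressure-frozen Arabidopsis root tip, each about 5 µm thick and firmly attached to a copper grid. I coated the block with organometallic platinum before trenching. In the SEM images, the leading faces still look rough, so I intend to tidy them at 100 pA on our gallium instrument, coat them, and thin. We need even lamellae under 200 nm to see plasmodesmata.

Lamellae made that way would probably come out streaked with thickness variations, called curtains, despite the gentle current. Slicing gave each section a bare top. The polishing beam probably carries that top's irregularities down the face as grooves, which the coating inherits. Protect the tops first.

Turn the grid perpendicular to the gas injector and deposit organometallic platinum for about 20 seconds. Then set it perpendicular to the ion beam and polish each face through the cap, using a cleaning cross-section at 30 kV, 1 nA and about 4 µm depth. If you see grooves, examine the cap before reducing the current.

Coat the smooth faces for about 60 seconds at the 10° milling angle. Thin at decreasing currents, finishing at 150–200 nm with 50 pA and 0.4–0.8° of overtilt.

Support for this is qualitative and other labs report mixed results, so take one section through first and adjust the deposition times. In cryo-TEM, look for an unbroken platinum band with few streaks behind it.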